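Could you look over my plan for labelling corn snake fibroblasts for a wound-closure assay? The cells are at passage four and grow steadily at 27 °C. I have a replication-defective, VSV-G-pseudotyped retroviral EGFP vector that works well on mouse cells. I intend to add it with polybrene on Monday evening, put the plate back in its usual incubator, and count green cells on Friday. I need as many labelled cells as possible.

Give the plate that one night at 37 °C. Mammalian retroviral vectors tend to deliver poorly at reptile growth temperatures, possibly because their enzymes need warmth. Working at biosafety level 2, incubate cells with vector for about 16 hours in humidified 5% CO₂, then change the medium and return them to 27 °C. Count on Friday and again on Monday. Evidence across species is thin, so first compare 27, 30 and 37 °C at a fixed dose, alongside vector-free wells. Adopt whichever yields the most healthy green cells that resume dividing.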